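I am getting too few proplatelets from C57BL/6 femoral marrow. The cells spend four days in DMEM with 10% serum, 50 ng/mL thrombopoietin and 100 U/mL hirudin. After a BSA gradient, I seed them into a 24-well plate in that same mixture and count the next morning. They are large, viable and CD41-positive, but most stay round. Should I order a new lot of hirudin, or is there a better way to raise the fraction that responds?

Returning enriched cells to growth medium is customary, but its serum promotes cycling, and proplatelets arise almost entirely in G1. Taking serum away apparently arrests mature cells there and lets more of them extend. Try that before buying hirudin, because starvation works on marrow cells even without it, although they usually need it in serum.

Leave the four-day maturation alone so that ploidy can build. Directly after the gradient, rinse gently without serum and seed in warm, serum-free DMEM. Take hourly pictures for 24 hours and report 100 × megakaryocytes with proplatelets / all megakaryocytes, accepting only beaded extensions and verifying them by tubulin staining.

This advice rests on one group's work, and experience elsewhere is mixed. Test it by plating cells from at least three separate preparations in both media, with thrombopoietin matched. Compare live-cell totals and the actual number of responders too, since losing round cells can mimic an improvement. Retain the serum wells if you later measure tips, which become smaller and more plentiful with starvation.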